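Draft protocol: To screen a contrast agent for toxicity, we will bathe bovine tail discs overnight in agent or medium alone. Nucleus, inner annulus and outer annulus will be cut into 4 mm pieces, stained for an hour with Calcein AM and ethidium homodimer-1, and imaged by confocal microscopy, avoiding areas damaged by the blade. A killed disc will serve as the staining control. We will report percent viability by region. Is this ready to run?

Comments: Death from cutting is the obvious objection, but your choice of fields already deals with it.

My concern is that a cell counts as alive only if a reagent reaches it through tightly packed material. Wherever delivery is obstructed, a responsive target looks unresponsive. A greasy insecticide can seem inactive on citrus psyllids until a trace of surfactant is added, probably because it needs help spreading over and entering their waxy surfaces.

Your obstacle is the outer annulus. Even in small pieces, Calcein AM can miss its living cells, probably through poor penetration, while ethidium still labels the dead. Healthy tissue can read about 3% viable, against about 90% after collagenase. Both groups would look nearly dead, hiding any toxicity there. The killed disc cannot warn you, since it should lack green anyway. Amend the protocol as follows.

1. Add a freshly dissected live control for every region.
2. Incubate all pieces, including controls, in 1 mg/mL Collagenase P in serum-free, high-glucose DMEM for 1 hour at 37°C.
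3. Stain with 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1 for 1 hour at 37°C in darkness.
4. Compare treatments only if every fresh region exceeds roughly 85% and killed tissue reads near zero.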